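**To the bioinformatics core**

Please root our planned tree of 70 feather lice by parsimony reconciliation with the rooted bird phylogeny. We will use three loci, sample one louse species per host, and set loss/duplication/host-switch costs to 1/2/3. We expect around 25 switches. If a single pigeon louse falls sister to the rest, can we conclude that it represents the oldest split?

**Reply**

Your root would be selected under a model that allows frequent jumps between lineages. Where jumps cost little, they may make incorrect roots look economical, though this explanation is untested.

Host switches correspond to horizontal gene transfers, and you expect about 0.36 per leaf. In prokaryotic gene trees, that much transfer sends roots toward the tips. We can only suspect this for lice, but your lone basal species could be an artefact.

For genes, costs of 1/2/5 root better even when transfer is frequent, yet minimal ancestor deviation wins once transfer is heavy, or moderate and combined with tree error. We suggest running both, then adding outgroup lice as an independent test. If the outgroup and branch-length roots agree on a deeper split, discard the reconciliation root.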